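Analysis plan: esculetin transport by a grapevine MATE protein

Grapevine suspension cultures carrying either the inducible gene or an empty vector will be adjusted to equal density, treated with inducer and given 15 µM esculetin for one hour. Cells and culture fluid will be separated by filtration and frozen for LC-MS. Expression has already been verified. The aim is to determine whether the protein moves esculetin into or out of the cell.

The conventional readout, cellular esculetin alone, can invert the conclusion, because an exporter may elevate free esculetin while depleting a far larger reserve of glycosides. We will therefore quantify both forms, each against its own standard, and sum them as moles per culture in cells (C) and fluid (M).

The primary outcome will be retention, C/(C + M). Recovery, (C + M)/dose, will be checked for unequal losses. Retention below the vector control, accompanied by higher M, will be interpreted as net export, and the converse as net import.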